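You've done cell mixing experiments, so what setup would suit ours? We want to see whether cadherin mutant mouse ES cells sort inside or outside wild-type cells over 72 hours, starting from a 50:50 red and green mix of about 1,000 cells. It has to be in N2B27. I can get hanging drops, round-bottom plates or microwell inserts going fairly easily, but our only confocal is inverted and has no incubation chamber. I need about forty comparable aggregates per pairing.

I haven't done bench work myself, but I'd choose ultra-low attachment round-bottom plates and fixed timepoints. N2B27 drops often give multiple aggregates, and microwell aggregates can escape and fuse during feeding.

- Seed 500 cells of each colour in 40 µl, spin at 200 g for 3 minutes, and add 150 µl at 48 hours.
- Allow 48 wells per pairing per timepoint, including a red/green wild-type control and a colour swap.
- Fix at 24, 48 and 72 hours in 4% PFA for an hour. Transfer with BSA-coated wide-bore tips, since loosely attached mutants can shed.
- Clear in fructose-glycerol, image in glass-bottom chambers, and compare each colour's normalised radial position at the equator.

Use genetic labels if possible, as dyes dilute considerably over 72 hours.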